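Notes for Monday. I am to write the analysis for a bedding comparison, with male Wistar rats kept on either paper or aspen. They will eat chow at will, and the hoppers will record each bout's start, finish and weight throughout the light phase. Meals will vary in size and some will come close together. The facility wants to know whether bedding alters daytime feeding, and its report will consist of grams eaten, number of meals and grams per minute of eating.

These animals and records make me think of the trouble with the satiety ratio, which divides the pause after the first meal by that meal's weight. In male Wistar rats with free chow in the light phase, it mispredicts waits over a broad range of meal sizes. Gut fullness, calculated by adding each bout and allowing for emptying, predicts them better. I would need that if anyone wanted to know how long a meal holds off the next.

But the report asks for an amount, a count and a speed. All three come straight from the hopper log, and none involves predicting a wait from what was eaten. A gut model would leave every one of them unchanged.

So I will apply one meal definition to both bedding groups. For each rat I will sum the daytime grams, count the meals and divide grams by minutes spent eating. Then I will compare paper with aspen in the ordinary way, with the rat as the unit of analysis.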